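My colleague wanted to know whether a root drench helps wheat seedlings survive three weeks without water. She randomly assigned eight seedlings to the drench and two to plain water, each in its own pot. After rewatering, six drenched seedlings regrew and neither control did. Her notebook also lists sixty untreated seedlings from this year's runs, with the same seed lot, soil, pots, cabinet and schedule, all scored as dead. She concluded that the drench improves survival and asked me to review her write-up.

A hasty review would reject this for having only two controls, and that would be a mistake. Tiny control groups mislead when lethality is taken from a report based on very few plants or on another setup. Untreated plants may then survive quite often, and the treatment gets the credit.

Here, sixty recent controls died under the very conditions she used. When all n die, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is about 5% for sixty. I checked her conclusion at that limit. If each seedling had a 5% chance, eight pots would usually yield no survivors or one, and the binomial probability of six or more would be below one in a million. Her two concurrent controls also behaved as the notebook predicts.

I approved the conclusion without requesting a larger trial. She should report the treated, concurrent and earlier counts separately, and keep the claim to survival under this schedule, since regrowth does not show that the plants escaped injury.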